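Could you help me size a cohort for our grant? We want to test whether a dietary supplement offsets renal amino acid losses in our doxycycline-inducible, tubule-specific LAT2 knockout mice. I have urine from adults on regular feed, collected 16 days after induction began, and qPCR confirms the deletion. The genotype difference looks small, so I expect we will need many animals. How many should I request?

Small differences like yours can arise when the gene is gone but its product remains. Tubule cells survive and keep previously made transporter for weeks, so your mice may have had most of their cortical LAT2. Regular feed also leaves reabsorptive capacity to spare. A power calculation on that difference could greatly inflate your request.

I would obtain a new effect estimate first.

1. Induce age-matched knockouts and control littermates with doxycycline (2 mg/mL in 2% sucrose) through day 10, and boost on days 28–30.
2. By day 28, divide each genotype between isocaloric 18% and 40% casein.
3. Habituate them to metabolic cages on days 32–34, and sample urine over the next two days.
4. Blot membranes from cortex separately from medulla, where loss can be faster. Look for a normalized cortical signal around one tenth of control.

Then size the cohort using the difference and variance on the diet you intend to use. Five weeks is borrowed from limited experience with LAT4, so also check LAT2 protein in a few mice at weeks two and four.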